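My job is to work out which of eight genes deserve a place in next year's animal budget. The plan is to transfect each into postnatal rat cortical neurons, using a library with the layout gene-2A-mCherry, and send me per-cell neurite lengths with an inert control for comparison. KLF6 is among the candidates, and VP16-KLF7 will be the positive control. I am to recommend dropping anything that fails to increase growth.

I can't use that dropping rule with this library. KLF6 lengthens these neurons' neurites by around a third when untagged, yet its 2A-mherry-style linked construct is weaker and could land among my failures. I should anticipate losing most of its effect, while remembering how little evidence sets that amount. The cause is unknown, and bright red cells won't establish full activity.

A good VP16-KLF7 result wouldn't vouch for KLF6 either. Whether the other seven suffer is an open question, so their negatives need checking too.

I'll request untagged KLF6 from the outset, with a separate EGFP plasmid at four parts test to one part marker. The control will be EBFP, matched for backbone and total DNA. I want postnatal day 7 neurons, two to three days in culture, and staining to confirm elevated KLF6.

Any linked construct we carry forward must beat the control and match its untagged counterpart with adequate precision. Viral delivery in animals will need its own comparison.

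I will drop no gene until it has been tested untagged.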